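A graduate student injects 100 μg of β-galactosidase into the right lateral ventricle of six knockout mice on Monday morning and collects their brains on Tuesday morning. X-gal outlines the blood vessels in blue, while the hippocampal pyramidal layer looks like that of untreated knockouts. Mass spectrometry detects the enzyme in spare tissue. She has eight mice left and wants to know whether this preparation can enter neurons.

**Question 1. What can she conclude about neuronal uptake?**

She cannot yet judge it. A mainly perivascular pattern is expected one day after injection, even when hippocampal neurons would stain a day later. Mass spectrometry shows that enzyme is present in the tissue, but does not show that it has accumulated inside neurons.

**Question 2. How should she use the remaining mice?**

She should keep the dose and collect five at 48 hours and three at 72 to 96 hours. For a Monday injection, that means Wednesday and then Thursday or Friday. She should score neuronal layers apart from vessels, against wild-type and untreated knockout sections. Evidence for the timing is thin, so the later group is a precaution against slower arrival.

**Question 3. Will the activity disappear while she waits?**

It probably will not. The fraction remaining is 2^(−t/H), where t is time since uptake and H is the intracellular half-life. The fibroblast value of about nine days predicts that roughly 86% survives two days. Neurons may differ, but collecting early risks missing their signal altogether.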